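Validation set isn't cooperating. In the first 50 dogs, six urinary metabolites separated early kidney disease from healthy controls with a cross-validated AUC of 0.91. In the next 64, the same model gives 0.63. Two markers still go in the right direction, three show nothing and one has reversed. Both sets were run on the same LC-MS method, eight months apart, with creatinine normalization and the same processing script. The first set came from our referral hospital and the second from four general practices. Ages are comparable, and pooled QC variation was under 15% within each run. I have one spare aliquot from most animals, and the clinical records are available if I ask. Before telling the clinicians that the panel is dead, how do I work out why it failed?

My best bet is that the 0.91 was optimistic, through some combination of overfitting and differences between referral cases and their controls. The panel isn't necessarily dead, though. With roughly equal groups, your 0.63 has a 95% interval of about 0.49 to 0.77.

Check the analysis first, because it costs no sample. If the six metabolites were chosen using all 50 dogs before cross-validation, the estimate is inflated. Repeat it with selection, scaling and tuning inside each fold, then run the whole procedure on shuffled labels. If the AUC falls to around 0.65, there is little left to explain.

Next, request the records. Compare IRIS stage, SDMA, proteinuria, specific gravity and how diagnoses were confirmed. Referral cases may be sicker, while practice controls may have undetected disease. Look at renal diets, drugs and fasting too, especially for the reversed marker, as you may have been detecting treatment. Have a clinician reclassify both sets by the same criteria, blind to your results.

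If the referral cases had much more dilute urine than their controls, check that each marker is quantifiable in the weakest samples and that its raw signal falls with creatinine within each group. A flat background or imputed constant divided by low creatinine looks like a raised marker, which would fade in cases with better concentrated urine.

Then ask about collection method and time to freezing, since practice samples often wait longer. Plot each marker by site, separately for cases and controls. Shifted controls suggest handling, population or batch differences, whereas similar controls with weaker cases suggest milder disease. You can test handling by leaving fresh urine at room temperature for 0, 4 and 24 hours.

Good QCs within each run don't exclude a shift between runs, although that alone would usually hurt the cutoff more than the AUC. Check peak identities and integration, then rerun about ten cases and ten controls from each set in one randomized batch. If the original values reproduce, save the remaining aliquots. If they don't, fix the assay and rerun everything together.

For now, tell the clinicians that the panel hasn't validated in general practice. If the two surviving markers hold up, develop a targeted assay and test them in new practice dogs, because refitting on these 64 uses up your validation set.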